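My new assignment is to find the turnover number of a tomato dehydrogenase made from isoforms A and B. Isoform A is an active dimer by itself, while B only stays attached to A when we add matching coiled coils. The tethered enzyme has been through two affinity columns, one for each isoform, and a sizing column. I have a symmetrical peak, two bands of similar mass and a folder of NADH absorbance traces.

Before converting these slopes, I need to know how much of the enzyme is AB. A pairs with itself unaided, whereas AB needs help, so AA may have survived the purification. It would hide in the same peak and add no new band.

I will get the molar ratio R of A to B by mass spectrometry with labeled peptide standards, using the assayed pool. If it contains only AA and AB, the AB fraction is f = 2/(R + 1). A ratio of three would mean that half my dimers are AA.

Next I will run AA alone in the same assay. If the dimers work independently, their turnovers obey k_AB = [k_obs − (1 − f) × k_AA]/f, and my error bars must include the uncertainty in f. Faster AA inflates the raw value and slower AA depresses it, so I cannot even call it a minimum.

A mutation that breaks only AA would test this mass-balance estimate, but I would have to find and validate one for this enzyme.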